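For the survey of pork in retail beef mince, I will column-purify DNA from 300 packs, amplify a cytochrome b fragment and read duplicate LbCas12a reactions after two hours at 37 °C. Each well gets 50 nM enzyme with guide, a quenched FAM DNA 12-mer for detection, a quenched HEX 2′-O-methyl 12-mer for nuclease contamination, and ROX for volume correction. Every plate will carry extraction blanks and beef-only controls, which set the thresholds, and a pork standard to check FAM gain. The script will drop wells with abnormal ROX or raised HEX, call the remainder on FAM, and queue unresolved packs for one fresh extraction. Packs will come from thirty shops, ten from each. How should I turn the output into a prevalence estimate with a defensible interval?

Any interval depends on dropped wells being unrelated to pork content, and the HEX rule may break that. Once it finds its target, Cas12a is itself an indiscriminate nuclease. The 2′-O-methyl reporter should resist it far better than DNA does, but I can't assume it survives two hours with 50 nM enzyme, since some labs see such reporters cut and others don't. Bright FAM could also bleed into the HEX channel. Either would raise HEX specifically in positive wells.

My thresholds would miss this, because blanks and beef controls never activate the enzyme, and the pork standard is only checked for FAM. True positives could be dropped, fail again after extraction and vanish from the count, pushing prevalence towards zero. I'm unsure how large the effect is, but even a small rise could cross a threshold set on negatives.

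ROX is less troubling, since free dye offers nothing to cleave and is spectrally well away from FAM. Widespread amplicon carryover should show in the blanks. Packs from one shop share grinders and suppliers, so they aren't independent, but the analysis can accommodate that.

Before running survey samples, I'll compare HEX in the pork standard and beef controls after the full two hours. If pork raises it, I'll set the HEX limit for FAM-positive wells above the range of clean, fully activated standards; otherwise the rule stands. Prevalence will be positive packs over resolved packs, with a 95% logit interval using shop-clustered variance and 29 degrees of freedom, reported alongside the extremes of counting unresolved packs as all negative or all positive. With no positives, I'll instead give a conservative upper bound of about 10% from thirty shops. The figure will describe detectable pork DNA, including traces from shared equipment, in the kinds of shop I sampled.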